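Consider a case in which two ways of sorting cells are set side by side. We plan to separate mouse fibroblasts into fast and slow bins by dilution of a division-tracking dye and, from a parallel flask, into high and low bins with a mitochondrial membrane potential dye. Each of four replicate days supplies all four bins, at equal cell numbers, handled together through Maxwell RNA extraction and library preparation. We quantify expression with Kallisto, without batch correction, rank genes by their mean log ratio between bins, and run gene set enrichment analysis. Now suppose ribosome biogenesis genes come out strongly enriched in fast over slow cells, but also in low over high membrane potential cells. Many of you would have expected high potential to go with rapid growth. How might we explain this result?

Following the RNA first, each bin passes through extraction, library preparation and quantification, and losses at any step could vary by day. But every day supplies all four bins, handled together, so shared day effects cancel in the log ratios. To create this enrichment, a bias would have to favour ribosome biogenesis transcripts in the same bins repeatedly. That is unlikely, and omitting batch correction doesn't produce it. The final number describes those transcripts' share of the library.

The dyes take different routes. The division tracker stays bound to protein and is split between daughters, recording days of proliferation. The potential dye crosses the plasma membrane, accumulates in mitochondria and can leak or be pumped out, so it gives a snapshot that also depends on mitochondrial mass. Large, slowly cycling fibroblasts could therefore be bright partly because they contain more mitochondria. That contribution could be substantial, and it would affect why they are bright while leaving their link to slow growth intact.

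Nor does high potential necessarily mean high energy use. Potential reflects proton pumping balanced against proton return, and making ATP draws it down. Rapidly growing cells can spend the gradient quickly or rely heavily on glycolysis, while slow cells stay highly polarised.

The likeliest explanation is that both sorts capture the same biological growth programme, and that your low-signal cells are the faster growers. Replate both potential bins and measure their doubling, expecting the low bin to win. Before attributing this to voltage itself, compare signal at matched cell size and mitochondrial mass.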